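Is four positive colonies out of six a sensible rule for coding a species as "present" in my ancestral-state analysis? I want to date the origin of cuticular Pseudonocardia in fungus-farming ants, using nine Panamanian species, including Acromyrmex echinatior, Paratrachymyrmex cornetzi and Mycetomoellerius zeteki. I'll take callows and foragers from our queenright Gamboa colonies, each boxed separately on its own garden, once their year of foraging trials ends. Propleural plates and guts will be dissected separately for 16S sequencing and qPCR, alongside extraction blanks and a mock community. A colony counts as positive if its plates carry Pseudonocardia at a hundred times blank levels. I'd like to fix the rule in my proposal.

Four colonies out of six, each at a hundred times blank levels, would be good protection against sporadic contamination. The blanks address reagents, the mock community tests detection, and separate dissection helps distinguish cuticular bacteria from gut contents. Sampling callows and foragers covers changes with worker age. If all of this works, a positive means that Pseudonocardia really was on those ants when they were sampled.

An ancestral-state analysis needs something further, namely that the species carries it in nature. These colonies will have spent a year in captivity, with much of their workforce replaced, in a collection that includes Acromyrmex echinatior, whose young workers bear abundant Pseudonocardia. Separate boxes and gardens prevent direct mixing, but foraging trials offer repeated opportunities for transfer through any shared arenas, forceps or handling. A species that normally lacks the bacterium could acquire it, while altered diet and reduced pathogen exposure could push a natural carrier below the threshold.

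Neither change is certain, but either could affect all six colonies together because they share a history. Requiring four, or even six, would then offer no protection. Blanks would remain clean, and positive callows would not prove natural carriage, since nestmates could pass on a recently acquired strain. Short 16S reads are also too conserved to distinguish reliably between laboratory transfer and related native symbionts. With only nine species, one miscoded tip near a deep split could move the inferred origin substantially.

The threshold has a smaller weakness as well. Three strongly positive wild colonies would hardly demonstrate absence, so failing the rule should not automatically produce that code.

Keep four of six as the criterion for presence, but write it into the proposal for freshly collected field colonies, sampled at the nest with clean tools and assayed as planned. Code one to three positives as uncertain, reserving absence for none. The colonies leaving the foraging trials should not determine the states used to date the origin.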